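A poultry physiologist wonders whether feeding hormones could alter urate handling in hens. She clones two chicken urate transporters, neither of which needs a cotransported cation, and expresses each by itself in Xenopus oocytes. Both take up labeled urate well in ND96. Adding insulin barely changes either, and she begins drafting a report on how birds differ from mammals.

**Why is her conclusion premature?**
The receptor is still the frog's, and ND96's 2 mM K⁺ can obscure severalfold responses or invert their order.

**What should she run next?**
She should substitute NaCl for KCl, mole for mole, during hormone treatment and uptake. Chicken proteins may behave differently, so she should compare both buffers, each with vehicle and water-injected controls.

**How should she compare the clones?**
She should subtract background, then take both the ratio and the difference between stimulated and basal uptake. Omitting K⁺ can change baselines unevenly, making ratios alone misleading.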